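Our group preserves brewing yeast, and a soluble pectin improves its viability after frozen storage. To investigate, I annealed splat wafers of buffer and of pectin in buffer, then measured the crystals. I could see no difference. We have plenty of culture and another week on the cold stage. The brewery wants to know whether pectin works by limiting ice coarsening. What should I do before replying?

Use the week to measure ice in samples that contain yeast. Cells can change how an additive behaves, so inactivity in buffer does not establish inactivity in the slurry you store.

1. Wash the yeast and make four mixtures: buffer, buffer with pectin, yeast in buffer, and yeast with pectin. The last two provide the essential comparison. Without untreated yeast, you could credit pectin for ice that the cells merely obstructed.
2. Keep pectin at the concentration that improves viability. Give both yeast mixtures the same cell count, testing your storage density and some higher and lower ones.
3. Release 6 μL from about 1.5 m onto a slide chilled to −78 °C. Anneal for 20 minutes at −8 °C.
4. Photograph under polarized light and calculate G, the mean size of each field's ten largest crystals. Repeat with at least three independent cultures.
5. Calculate A = G(pectin + yeast)/G(yeast) and B = G(pectin)/G(buffer). Inhibition depends on cells if A is clearly less than both one and B. Test the pectin-by-yeast interaction in a two-way analysis of variance on log G.
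6. For confirmation, bring all four mixtures to 60% sucrose by weight and rapidly freeze 6 μL between slides. Image at −8 °C every two minutes for 50 minutes, looking for slower growth with pectin and yeast together.

If only the combination is active, tell the brewery that pectin inhibits coarsening in the presence of yeast and that this may help survival. Smaller crystals do not prove that link. If the combination is inactive at storage density, this explanation becomes much less likely.

The precedent comes from hyaluronate with red blood cells and may not extend to yeast. Should you see an effect, try pectin with yeast lysate to learn whether released cell contents could account for it.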